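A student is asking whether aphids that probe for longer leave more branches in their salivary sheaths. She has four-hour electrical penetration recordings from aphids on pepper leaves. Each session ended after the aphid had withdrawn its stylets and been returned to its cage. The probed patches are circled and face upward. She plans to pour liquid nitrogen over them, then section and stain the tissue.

Start from what creates the marker. When it is a feeding aphid's stylets, a stream striking the body can pull it out. One then hangs the aphid underneath and pours on the far face, accepting retention in one of two or three tries. Here the marker is hardened saliva within the tissue, and the aphids are back in their cage. Nothing remains attached that could tug it loose. It follows that she can pour straight onto the circled patches, section and stain them, and compare branch counts with probing time.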